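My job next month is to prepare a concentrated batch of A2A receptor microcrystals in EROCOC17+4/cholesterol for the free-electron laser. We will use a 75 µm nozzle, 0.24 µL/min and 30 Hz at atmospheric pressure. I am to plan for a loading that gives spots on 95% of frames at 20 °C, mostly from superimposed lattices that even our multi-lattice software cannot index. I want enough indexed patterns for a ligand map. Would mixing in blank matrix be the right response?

This receptor and lipid bring cold injection to mind. When warm hit rates are around 20% or lower, dropping to 4 °C yields close to twice the indexed patterns. But I am planning for 95%, with overlaps we cannot use. There are hardly any empty frames to recover, and more crystals per shot would reduce the number of single-crystal patterns. Ordinary dilution is right.

I can estimate the amount by assuming that crystals arrive independently. If the mean number per shot is m, the hit fraction is 1 − exp(−m), and the fraction with exactly one crystal is m × exp(−m). The latter peaks at m = 1, where about 63% of frames are hits and 37% hold a single crystal.

For my case, m = −ln(0.05), or about 3, so only about 15% of frames would hold one crystal. A threefold dilution should more than double that. Clumping would make the estimate less reliable, so I will treat it as a starting amount.

My steps will be these:

1. I will look through the images to confirm that the hits are protein diffraction with overlapping lattices.

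2. I will prepare crystal-free cubic phase with the same lipid mixture and matching precipitant and ligand, to keep the crystals' surroundings similar.

3. I will gently combine one volume of sample with two volumes of blank in coupled syringes, starting with a small portion.

4. I will check under the microscope that the crystals are intact and evenly spread.

5. I will inject at the original settings, aim for a hit rate near 60%, and adjust the ratio using indexed patterns per minute and merging statistics.

I will pack the blank matrix, dilute about threefold and collect at 20 °C.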